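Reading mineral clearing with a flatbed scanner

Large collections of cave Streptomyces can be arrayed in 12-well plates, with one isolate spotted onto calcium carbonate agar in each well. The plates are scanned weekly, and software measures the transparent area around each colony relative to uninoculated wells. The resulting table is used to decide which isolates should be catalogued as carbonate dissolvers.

Allocate two wells to each isolate. Fill the primary well with sugar-free minimal agar containing 2 g/l CaCO₃, and its partner with the same agar plus 5 g/l glucose. Scan through four weeks at 28°C, accepting clearing in either well.

An array with sugar throughout may overlook most dissolvers, however sensitive the scanner. Glucose aids clearing on dilute nutrient agar but can shut it down on a minimal base, even when colonies thrive. Support for this comes from a narrow range of strains, so compare partner wells to check your own.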